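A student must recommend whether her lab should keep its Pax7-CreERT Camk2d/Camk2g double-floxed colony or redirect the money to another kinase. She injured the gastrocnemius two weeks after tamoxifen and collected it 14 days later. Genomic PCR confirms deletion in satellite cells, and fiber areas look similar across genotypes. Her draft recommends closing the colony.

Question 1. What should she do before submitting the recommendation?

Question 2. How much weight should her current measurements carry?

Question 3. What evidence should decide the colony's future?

**Answer 1.** She should deplete the protein with one injury and test regeneration after another. All genotypes, including Cre-only controls, receive six daily tamoxifen doses, weekly doses through week 8, and then cardiotoxin. At week 16, she blots myoblasts from the regenerated muscles of a separate cohort. If CaMKII is absent, she injures the same muscle again in the others and measures fiber area at week 18. If a band remains, she first looks for unrecombined cells or fibroblasts.

**Answer 2.** They should carry little weight. CaMKII can outlast its genes by at least three months in quiescent satellite cells, so both groups may have begun repair with the kinase. Longer waiting is unreliable, whereas proliferation should dilute it. Because that longevity is a preliminary finding, she should check freshly isolated cells after tamoxifen.

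**Answer 3.** The decision should rest on whole-section measurements after verified depletion, starting with six to eight mice per group. Fibers may be only a tenth or so smaller, so a negative result supports closure only if its confidence interval excludes a deficit of that size.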